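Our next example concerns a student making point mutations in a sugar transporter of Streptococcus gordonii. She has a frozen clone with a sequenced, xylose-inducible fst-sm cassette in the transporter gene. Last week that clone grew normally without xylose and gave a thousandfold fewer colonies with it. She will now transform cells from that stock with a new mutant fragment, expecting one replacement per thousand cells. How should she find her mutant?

Most people would plate on xylose and check a handful of colonies, and here they would be right. Trouble arises when performance is borrowed from another species, strain, locus, or cassette variant, because one repressor residue can then separate strong selection from none. But her measurement comes from the very clone she will transform, so she needs no comparison of variants. Replacements and escapers should each occur at about one per thousand, making half the colonies correct. She should run the usual no-DNA control, screen five colonies, confirm marker loss, and sequence the edit.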